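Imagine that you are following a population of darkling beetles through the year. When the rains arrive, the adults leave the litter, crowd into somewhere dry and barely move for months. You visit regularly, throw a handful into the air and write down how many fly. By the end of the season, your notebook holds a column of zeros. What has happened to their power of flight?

Possibly nothing. To fly, an animal needs both the equipment and a reason, and being thrown may give a dormant beetle no reason at all. You could get that whole column from a population with perfectly good wings.

So ask what still matters to these animals. They may ignore food and light, but they went into hiding to stay dry. Take an earthen tile, put it in the middle of a tray, and add water halfway up. Now set about twenty beetles, picked at random, on its wet top. They dislike where they are standing, and there is water in every direction. The way out is through the air.

Count how many fly within a fixed time, note separately any that end up in the water, and do it again monthly until after they wake.

Remember that you are seeing takeoff, which tells you nothing about stamina. The evidence across species is also thin, so try both tests on separate dormant groups of yours. Some beetles really do lose their flight muscles, but you must dissect to claim that.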